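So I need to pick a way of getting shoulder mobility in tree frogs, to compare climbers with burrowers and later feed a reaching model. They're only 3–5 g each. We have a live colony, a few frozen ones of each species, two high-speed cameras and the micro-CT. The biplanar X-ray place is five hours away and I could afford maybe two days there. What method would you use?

I'd use micro-CT of thawed, intact frogs posed at their shoulder limits, backed by high-speed video of the live ones. At 3–5 g, implanting markers and resolving the bones in biplanar X-ray is difficult enough that two days could yield very little.

Aim for three to five frogs per species, keeping skin and muscle on, since both limit reach. Hold the trunk in a foam jig and move the humerus with a thread at a small, consistent torque, scaled to body size and chosen on a pilot specimen where resistance starts rising steeply. Take 15–20 poses per shoulder, including combinations of protraction, elevation and long-axis rotation, with the elbow bent to show twist. Quick scans at 30–50 micrometres should do, registered to one finer reference scan. Keep specimens wrapped and moist with amphibian Ringer's, and repeat the first pose last to check for loosening. Save any iodine staining until afterwards, as it shrinks tissue.

Express humeral motion relative to the girdle, and record girdle movement separately for the reaching model. Then film reaching, climbing and digging with both cameras calibrated, at 250–500 frames per second, and expand the envelope wherever live poses reliably exceed it. A few gently handled cadavers can miss poses used in life, so run the reaching model with both measured and widened limits. Tabulate each frog's limits too, and judge any difference between climbers and burrowers against the spread within species.

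If scanner time is tight, film the cadaver manipulations with lightweight marker pins instead. The X-ray trip becomes worthwhile if you need girdle motion in life, but send a frozen frog for a trial first.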